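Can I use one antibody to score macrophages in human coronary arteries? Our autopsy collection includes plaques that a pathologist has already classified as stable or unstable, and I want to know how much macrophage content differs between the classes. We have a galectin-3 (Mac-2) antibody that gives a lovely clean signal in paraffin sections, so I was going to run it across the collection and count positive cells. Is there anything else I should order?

Order anti-CD68 and use that for your totals. Galectin-3 misses a sizeable share of coronary plaque macrophages and tends to miss more in unstable lesions, so it could flatten the very difference you want to measure. Stain both markers with a nuclear dye and count across whole plaques in three to five sections each. Compare CD68 counts between classes, then separately report double-positive cells divided by all CD68-positive cells. The human evidence is limited, so work out that fraction in your own specimens instead of applying a published correction.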